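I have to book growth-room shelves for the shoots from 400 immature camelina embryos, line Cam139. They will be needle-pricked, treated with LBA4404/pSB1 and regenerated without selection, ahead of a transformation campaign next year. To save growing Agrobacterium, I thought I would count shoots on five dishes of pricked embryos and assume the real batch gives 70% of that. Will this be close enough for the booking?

You would probably book a third of the space you need, or less. In this line, following pricking with that inoculation more than doubles unselected shoot production, and your 70% factor moves the forecast further the wrong way. Grow the Agrobacterium and rehearse the whole procedure.

Pre-culture for three days, then prick each hypocotyl three to five times with a 0.3 mm needle. Inoculate straight away at OD600 0.3, under a 450 mbar vacuum for three minutes. Co-cultivate in darkness for 48 hours at 21°C, with 150 µM acetosyringone in both media. Keep pricked-only dishes alongside, replicate both groups, and regenerate them all with 150 mg/L Timentin and no hygromycin. Count shoots per starting embryo at week ten.

Next year's campaign needs its own estimate under hygromycin, since it is unsettled whether the added shoots bring more transgenic plants.

If the booking cannot wait, assume roughly three shoots per embryo and reserve room for 1,200. Then adjust it to 400 times your inoculated pilot's yield.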